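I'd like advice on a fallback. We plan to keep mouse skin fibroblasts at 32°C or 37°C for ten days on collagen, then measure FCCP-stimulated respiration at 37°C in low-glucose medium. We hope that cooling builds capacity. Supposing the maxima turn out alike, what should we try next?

Both cultures would be examined at a setting that only one has lived at, and candidates tested away from their own range often score low. New RNA-making enzymes that prefer acid get overlooked this way in the customary alkaline buffer. Your cooled fibroblasts could be similarly underrated, and you might abandon a real effect.

In adipocytes adapted to 31°C, basal respiration is about 2.5-fold higher at either temperature, but assaying at 37°C can hide the increased maximum found at 31°C. The reason is unknown, and fibroblasts may differ. Still, a tie wouldn't demonstrate unchanged capacity or depleted reserve. Next, run both cultures together at 32°C and at 37°C, titrating FCCP in each condition and normalizing to DNA. If masking is responsible, the cooled cells should pull ahead at 32°C.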